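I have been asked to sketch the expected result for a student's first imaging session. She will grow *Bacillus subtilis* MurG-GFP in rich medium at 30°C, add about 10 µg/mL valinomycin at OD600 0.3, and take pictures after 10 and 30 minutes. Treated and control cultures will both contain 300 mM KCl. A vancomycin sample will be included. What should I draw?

So much salt could affect the cells, but the matched control will show anything it does alone.

The harder matter is predicting a protein's position after a general change to its membrane. I have to ask both whether attachment fails and whether the region it inhabits moves. A protein can hold on perfectly well and still be relocated.

MurG apparently binds without the potential, and follows fluid domains. These are known to cluster under valinomycin, probably collected by MreB. If I drew an evenly glowing cell, she might take a successful depolarization for a failed one, or for wall inhibition.

I will draw many small foci for the control, and large membrane foci with small ones beside them for valinomycin, with fewer small ones at 30 minutes. Vancomycin gets large foci too, but no small ones. In the margin I will add nisin, which also puts MurG in the cytosol. Her instruction will be to look between the large foci and record what is left.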